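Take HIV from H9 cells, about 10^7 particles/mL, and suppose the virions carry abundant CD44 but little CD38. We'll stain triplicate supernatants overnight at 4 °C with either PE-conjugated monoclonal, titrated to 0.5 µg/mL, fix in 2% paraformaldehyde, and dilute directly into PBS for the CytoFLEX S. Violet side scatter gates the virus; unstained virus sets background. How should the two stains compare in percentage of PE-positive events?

My first thought is that, without a wash, free antibody enters the cytometer with the virus, and unstained virus won't reveal that background. Could it make both stains look positive? At 0.5 µg/mL there are roughly 10^12 conjugates per mL, far outnumbering the virions. However, single conjugates scatter too little to enter the virus gate. After a several-hundredfold dilution, I'd estimate only a few to tens in the illuminated volume, giving a modest baseline shift that should be similar for both stains.

Aggregates and nonspecific sticking could add some positive events. To erase the difference, though, they would have to rival specific labelling of an abundant antigen, or be much worse for the CD38 reagent. I think that unlikely with titrated monoclonals at the same low concentration. Antibody in medium alone and a PE isotype control would show whether a small CD38 signal is real, but I wouldn't expect them to change the ranking.

So I expect a clearly higher percentage of PE-positive events with CD44, while CD38 stays low, at or somewhat above unstained background. I'd read those percentages as particles above the detection limit, since virions with only a few copies can score negative.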